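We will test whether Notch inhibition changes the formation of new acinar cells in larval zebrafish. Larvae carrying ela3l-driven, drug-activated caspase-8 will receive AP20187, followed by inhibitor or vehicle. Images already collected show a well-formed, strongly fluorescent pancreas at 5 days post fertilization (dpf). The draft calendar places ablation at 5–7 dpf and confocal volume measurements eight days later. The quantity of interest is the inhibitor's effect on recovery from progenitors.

A result from the draft calendar could credit progenitors with growth that came from leftover acinar tissue. The pancreas proliferates rapidly until about 7 dpf, and earlier ablation leaves several percent of it, probably because immature cells express the transgene only after washout. An inhibitor that merely slowed this remnant would appear to block new cell formation, and day 8 volumes would not expose the mistake.

We will therefore move treatment to 7–9 dpf, using 5 µM AP20187. Larvae will be collected at washout and every second day through day 8, with EdU present for the preceding 48 hours. Each volume will be divided by that of unablated, age-matched siblings.

Before comparing recovery, we will require virtually no acinar nuclei at days 2–4, depleted ela3l and trypsin transcripts, and almost no reporter-positive, EdU-positive cells through day 4. Frequent double-positive cells will prompt a later start, since this window is not a proven optimum.

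The inhibitor comparison will focus on days 6–8, when recovery should accelerate. Carboxypeptidase A staining will locate spared ela3l-negative cells in the pancreatic head, whose progenitor role remains unconfirmed without lineage tracing.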